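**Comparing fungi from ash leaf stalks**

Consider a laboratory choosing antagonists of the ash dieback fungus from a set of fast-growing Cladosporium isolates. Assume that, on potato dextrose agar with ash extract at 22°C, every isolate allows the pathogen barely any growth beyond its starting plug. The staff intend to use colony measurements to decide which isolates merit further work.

The usual approach is to rank antagonists by pathogen colony size, and its weakness is that size does not always reflect the ability to grow again. This matters with moderate inhibitors. Among yeasts that reduce growth by about a third, some prevent regrowth while others leave the fungus viable, and it takes transfer to fresh medium to tell them apart.

Here, however, the candidates are fast-growing Cladosporium isolates that inhibit almost completely. These also leave little or no regrowth, so colony size is a sound guide and the ordinary procedure applies.

First, pair each isolate with at least two pathogen strains, using three plates for each combination. Keep plug size and spacing constant so that plates can be compared.

Second, prepare the controls for each strain. The pathogen alone supplies the reference size. A non-antagonistic neighbor, which reduces growth by some 15–30%, supplies the baseline. Because the candidates are filamentous, also grow the pathogen opposite itself, an arrangement that nearly halves its growth.

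Third, measure before the controls reach the edge of the dish. Take one pathogen radius directly toward the neighbor and one at 45° on each side of that line, and average the three.

Fourth, calculate percentage inhibition as 100 × (C − T)/C, where C is the mean radius alone and T is the mean radius in coculture. Average the replicate plates, keeping the strains separate. Treat isolates as tied when their differences are no larger than the variation between replicates.

Finally, establish the identity and safety of the leading isolates before any use on plants, since Cladosporium includes plant pathogens.

For this collection, the laboratory should rank on inhibition above the non-antagonistic baseline and advance the safe isolates that perform best across strains.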